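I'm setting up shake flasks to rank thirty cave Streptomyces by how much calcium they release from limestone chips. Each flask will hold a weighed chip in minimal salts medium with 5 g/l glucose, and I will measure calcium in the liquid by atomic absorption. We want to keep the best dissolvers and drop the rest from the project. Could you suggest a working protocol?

The most important change is to avoid committing every flask to glucose. On minimal agar, it stops many cave Streptomyces from dissolving carbonate, and a screen that always includes it can overlook most of the capable strains. The direction depends on conditions, as glucose favours clearing by some strains on dilute nutrient agar. I can't tell you which way shaken cultures with chips will go, so find out before discarding anything.

1. Choose about a dozen varied isolates. Prepare your minimal medium in two versions, one with no added sugar and one with 5 g/l glucose, matching the nitrogen source and starting pH.
2. Use washed, sterile chips of similar size from the same stone, and equal volumes of liquid. Add comparable amounts of washed inoculum to duplicate flasks of each version.
3. Include uninoculated flasks with chips for both media, because limestone releases some calcium unaided.
4. Spot the same isolates on minimal agar containing 2 g/l CaCO₃, with and without the glucose, beside uninoculated plates. Read halos after 4 weeks at 28°C. The sugar-free plate is your main reference for which strains can dissolve carbonate.
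5. Shake the flasks at 28°C over the same period, sampling at the start and weekly. Record pH, then filter and acidify the samples for calcium analysis. Use lanthanum to control phosphate interference in flame measurements.
6. Calculate net release as the rise in dissolved calcium in a culture minus the rise in its matching blank. Calcium can reprecipitate, particularly with phosphate, so retain any halo former whose flask reads low for a second look.
7. Record growth independently. If a strain does nothing in either medium, check that it grew and that the nitrogen source suits it.

If sugar-free flasks show release and glucose uncovers no additional strains, rank all thirty without sugar. If some respond only to glucose, run all thirty both ways and keep the leaders from each.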